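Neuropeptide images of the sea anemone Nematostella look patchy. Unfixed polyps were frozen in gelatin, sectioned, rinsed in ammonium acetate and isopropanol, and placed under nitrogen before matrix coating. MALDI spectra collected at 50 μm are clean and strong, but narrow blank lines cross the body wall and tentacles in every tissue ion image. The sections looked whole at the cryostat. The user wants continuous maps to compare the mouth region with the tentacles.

The usual remedy is to dry more gently in a desiccator, but slower evaporation still drags a liquid surface through the tissue. The resulting capillary stress can split delicate, unfixed sections. Inspect the blank lines under a microscope. If they are cracks, try critical point drying on fresh sections.

Rinse in ice-cold 150 mM ammonium acetate for 10 s and pure isopropanol for 30 s. Above all, keep the section wet until it is submerged in isopropanol inside the dryer. Introduce bone-dry liquid CO₂ gently for 90 s and at normal flow for 30 s, then flush for at least 4 min, until the alcohol is gone. Maintain more than 1200 psi and 31 °C for 4 min, so that the CO₂ becomes supercritical and can leave without a meniscus. Lower the pressure slowly to 550 psi while warm, vent, and coat as before.

This approach rests on qualitative planarian evidence and may not save every tentacle. Compare it with nitrogen on neighboring sections for cracking, peptide strength and off-tissue signal.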